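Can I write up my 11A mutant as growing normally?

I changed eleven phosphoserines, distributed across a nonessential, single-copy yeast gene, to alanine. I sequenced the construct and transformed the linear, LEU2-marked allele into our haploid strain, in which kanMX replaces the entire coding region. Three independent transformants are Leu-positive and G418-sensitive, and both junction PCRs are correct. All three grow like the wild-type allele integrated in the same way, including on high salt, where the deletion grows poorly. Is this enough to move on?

Best answer: Yes, your reading is reasonable.

The time to distrust a marker swap with a multisite allele is when the recipient still has a wild-type copy of the gene. That is typical for essential genes, where you integrate into a heterozygous deletion diploid. Recombination or repair using the other chromosome can remove some substitutions while the marker lands correctly, so healthy spores may carry only part of the design.

You transformed a haploid whose only copy of the coding region had been completely removed. There is no wild-type template from which to recover those serines. Your sequenced input, marker exchange and correct junctions therefore support the usual interpretation, and agreement among independent transformants argues against a stray mutation explaining the result. Follow your normal strain confirmation routine. You have no reason to rebuild the allele on a plasmid.

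Go ahead and report that phosphorylation at these eleven positions is unnecessary for growth under the conditions tested, including high salt. Keep the claim to those positions, because other sites could still be phosphorylated.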